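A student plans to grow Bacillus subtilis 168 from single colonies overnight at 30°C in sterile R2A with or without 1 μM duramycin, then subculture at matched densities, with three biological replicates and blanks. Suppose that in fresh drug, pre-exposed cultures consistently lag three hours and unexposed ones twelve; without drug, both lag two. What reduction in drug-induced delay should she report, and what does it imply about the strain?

Duramycin binds phosphatidylethanolamine in the cell membrane and disrupts membrane function. In a susceptible culture, it lengthens the apparent lag because cells are killed or held back, and the survivors need time to reach a detectable density. Some lag also occurs on any transfer to fresh medium, so the delay due to the drug is the lag with drug minus the lag without it, calculated for each culture history.

For unexposed cultures, the delay is 12 − 2 = 10 hours. For pre-exposed cultures, it is 3 − 2 = 1 hour. The reduction is therefore 9 hours, or 90%. Matched starting densities and identical drug-free lags show that the pre-exposed cultures did not simply have a general head start.

Could a resistant contaminant have taken over during the overnight exposure? It would have to enter all three cultures, each begun from a single colony in sterile medium, and give the same lag each time, while also matching strain 168's lag without drug. Sporadic contamination would give erratic replicates, and contaminated medium would show up in the blanks. With clean blanks, this is not a credible explanation for such a consistent result.

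She should report that pre-exposure cut the duramycin-induced delay from 10 hours to 1 hour, a **9-hour or 90% reduction**, giving the spread across replicates. Strain 168 is initially susceptible, but its populations become much more tolerant after growth in the drug. Whether this reflects a reversible physiological change or selection of heritable variants is a separate question, which drug-free passage followed by rechallenge would address.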